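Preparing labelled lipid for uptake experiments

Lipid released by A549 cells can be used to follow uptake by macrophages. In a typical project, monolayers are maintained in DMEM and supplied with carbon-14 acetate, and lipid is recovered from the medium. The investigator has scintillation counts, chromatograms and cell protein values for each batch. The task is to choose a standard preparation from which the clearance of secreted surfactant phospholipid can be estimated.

The age of the donor culture affects what the macrophages receive. Collection at about one week is preferable, since secretion relative to protein is then highest. Prolonged culture without passage produces quiescent, lipid-laden cells rich in surfactant protein A, but this apparent maturity accompanies metabolic failure. By day 25, newly made phosphatidylglycerol is nearly absent and cell death is extensive. Uptake of such material may partly represent clearance of membrane debris.

Donor dishes of 90 mm are therefore seeded with 200,000 cells in low-glucose DMEM containing 10% serum. They receive serum-free medium with 0.5 µCi/mL labelled acetate from day 5 until collection on day 7. If more material is required, more dishes are seeded.

Batches are compared by total medium lipid counts divided by cell protein, because counts per dish also reflect biomass. Composition is checked by thin-layer chromatography, and donor viability by annexin V and propidium iodide staining of an unlabelled replicate. The optimum day rests on limited evidence and can be verified with collections on days 4, 7 and 10.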